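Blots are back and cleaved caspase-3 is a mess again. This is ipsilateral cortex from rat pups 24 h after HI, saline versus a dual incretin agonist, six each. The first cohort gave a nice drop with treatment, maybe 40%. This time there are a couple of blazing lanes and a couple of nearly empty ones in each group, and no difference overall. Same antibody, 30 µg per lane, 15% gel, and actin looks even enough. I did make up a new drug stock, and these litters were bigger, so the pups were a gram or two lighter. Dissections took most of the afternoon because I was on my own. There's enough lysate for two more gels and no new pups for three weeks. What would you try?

I'd suspect variable injury first. Blazing and empty lanes in both groups are typical of HI, where some pups barely infarct and others lose most of the cortex, and lighter pups from bigger litters may respond differently. Next comes the long dissection, which could have varied both time since HI and how long tissue sat warm. A bad drug stock could explain the lost effect, but not the scatter in saline pups.

Before using any lysate, plot the signal against dissection order, litter, weight, sex and hypoxia run, and check any notes on pale or swollen hemispheres. A trend with order suggests timing or handling, while clustering by litter or run suggests the model. Check the membrane's low molecular weight region with a total protein stain too, because even actin doesn't prove even transfer at 17 kDa.

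Use one gel for alpha-II spectrin, with all twelve samples on a 6% or gradient gel. The 145/150 kDa fragments mainly report calpain activity and the 120 kDa fragment caspase-3. If the empty lanes lack both, those pups were probably barely injured. Strong 145/150 with little 120 suggests necrotic injury or post-mortem proteolysis, while a strong 120 points to a faulty caspase blot.

Only in that last case would I spend the second gel repeating caspase-3, with shuffled lanes, 0.2 µm PVDF and a shorter transfer. Otherwise, keep the lysate aliquoted at minus 80°C.

For the next cohort, standardise litters to about ten, set a weight window, randomise within litter and sex, and monitor temperature during hypoxia. Stagger HI or borrow a helper so each pup is collected at 24 hours, alternating groups and freezing each cortex immediately. Make fresh drug in low-binding tubes. Check glucose in both groups before dosing and at 30 minutes, 2 hours and 24 hours too, since some GLP-1 agonists make injured pups hypoglycaemic, which may mask protection. Yours may not, but if glucose falls, try a lower dose with oral glucose.

For now, the 40% drop is unconfirmed, since six per group with this scatter could produce or hide it. Report both cohorts and size the next from their combined variability.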